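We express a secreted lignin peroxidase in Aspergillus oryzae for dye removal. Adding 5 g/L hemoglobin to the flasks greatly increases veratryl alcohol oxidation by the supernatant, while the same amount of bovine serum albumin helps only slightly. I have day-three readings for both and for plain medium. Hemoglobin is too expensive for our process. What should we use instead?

Most people would buy hemin, since albumin seems to have ruled out a protein effect. However, albumin is a weak stand-in for other proteins. For manganese peroxidase in Aspergillus niger, even without the protease regulator prtT, heme-free soy or milk can match hemoglobin while hemin may do nothing.

Try 5 g/L soy protein and 7.5 g/L skim milk, each from a 50 g/L stock autoclaved for 15 minutes. Alongside them, run plain medium, freshly prepared hemin, and filtered hemoglobin at matching protein doses. Put 5 g/L casamino acids in every flask to help exclude simple nutrition, and assay daily for four days.

For each day, use blank-corrected activities to calculate (candidate − plain)/(hemoglobin − plain). A value near or above one means you need no added heme, so you can move on to optimizing that protein's dose. Pursue heme only if hemin helps, alone or on top of protein.

Findings differ between laboratories, and you have another host and enzyme, so let these flasks decide before ordering in bulk. Either protein will complicate any later purification.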